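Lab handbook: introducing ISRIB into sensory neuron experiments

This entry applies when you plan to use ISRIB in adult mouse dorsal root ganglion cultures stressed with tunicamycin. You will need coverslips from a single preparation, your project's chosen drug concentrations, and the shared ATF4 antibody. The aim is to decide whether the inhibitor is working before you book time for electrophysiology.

1. **Reserve coverslips for translation as well as ATF4.** ATF4 alone can hide drug activity. In embryonic rat cortical cultures given 100 nM thapsigargin, neurons regain some protein synthesis with 500 nM ISRIB yet keep nearly all their ATF4 induction. Labs report differing outcomes, and the pattern isn't established for sensory neurons or tunicamycin, so check it here.

2. **Give both sets vehicle, tunicamycin, or tunicamycin plus ISRIB.** The vehicle baseline shows whether stress has moved each output.

3. **Label new protein in the first set.** One usable procedure is five hours of treatment, then 50 µM homopropargylglycine for 30 minutes and click detection. Label in methionine-free medium, because methionine competes for incorporation.

4. **Stain the second set at six hours.** Score nuclear ATF4 with a neuronal co-stain so that glia do not contribute.

5. **Read the neuronal results together.** Even incomplete recovery of translation shows that ISRIB is acting. When you see that recovery, book the recordings, whether or not ATF4 has fallen.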